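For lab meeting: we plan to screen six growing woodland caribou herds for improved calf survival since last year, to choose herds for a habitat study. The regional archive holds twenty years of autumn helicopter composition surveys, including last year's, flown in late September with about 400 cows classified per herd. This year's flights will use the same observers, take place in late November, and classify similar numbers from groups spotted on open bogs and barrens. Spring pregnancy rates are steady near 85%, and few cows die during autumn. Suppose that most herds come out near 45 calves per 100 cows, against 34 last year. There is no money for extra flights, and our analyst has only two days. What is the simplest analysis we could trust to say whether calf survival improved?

My first thought is to compare the two years within each herd. Treating the ratios roughly as proportions, the standard error of the difference is √(0.45 × 0.55/400 + 0.34 × 0.66/400), or 3.4 calves per 100 cows, against a rise of 45 − 34 = 11. Grouping will widen that, but a similar rise in most herds is unlikely to be sampling noise.

Could something other than survival produce it? Pregnancy is steady, so more births are unlikely. Cow deaths would have to remove 1 − 34/45, about 24%, of cows, which the facts exclude. The observers are unchanged.

That leaves the two-month shift. I am tempted to call it conservative, because calves keep dying between September and November. But that holds for the whole herd, and the flights count only animals in the open. Mothers may favour cover more in one month than the other, as rutting groups form and break up and snow changes where they feed.

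How large would that effect need to be? The odds that a sighted cow has a calf go from 34/66 to 45/55, and (34/66)/(45/55) is about 0.63. If mothers were only 63% as visible in September as in November, relative to other cows, the entire rise would appear with no change in survival. I find that plausible, and because it could affect all six herds, their agreement does not protect us.

The archive may let us check, provided its survey dates vary. I would spend the two days on one regression of historical calf ratios on survey date, with herd effects and a long-term trend. I would then call a herd improved only if its rise exceeds the predicted September-to-November change, allowing for uncertainty in both. My one precaution is to confirm first that early and late surveys overlap across herds and periods. If late surveys are absent or confined to one era, I would report that improvement cannot be separated from timing.

I am confident that the raw comparison cannot establish better survival. I suspect timing explains some of the rise, but cannot say how much, so I would not choose herds on the unadjusted increase.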